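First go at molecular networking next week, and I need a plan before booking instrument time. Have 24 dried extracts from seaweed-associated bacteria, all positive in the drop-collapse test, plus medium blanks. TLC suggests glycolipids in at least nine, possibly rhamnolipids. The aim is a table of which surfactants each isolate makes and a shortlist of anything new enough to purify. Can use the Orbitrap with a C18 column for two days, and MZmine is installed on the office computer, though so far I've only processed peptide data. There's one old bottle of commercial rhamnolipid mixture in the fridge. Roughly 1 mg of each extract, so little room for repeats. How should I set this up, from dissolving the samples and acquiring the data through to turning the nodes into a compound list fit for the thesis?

I'd use feature-based networking with MZmine and GNPS2, piloting the rhamnolipid mixture first.

- Dissolve extracts in 1 mL methanol, centrifuge, and dilute aliquots tenfold. Freeze the remainder.
- Inject 2 µL, running 10 to 100% acetonitrile with 0.1% formic acid over 20 minutes, then wash.
- Acquire m/z 150 to 2000, top-five MS/MS, stepped energies 20/30/40, one polarity daily. Negative suits rhamnolipids, positive lipopeptides. Intersperse blanks and pooled controls.
- Process polarities separately at 5 ppm, group isotopes and adducts, and remove features below three times medium blanks. Network at cosine 0.7 with four matching fragments.
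- Count exactly coeluting mono- and di-rhamnolipid nodes (146.058 Da apart) once, since real di normally elutes earlier. Positive electrospray can apparently add rhamnose as well as remove it, so a weak di partner may be the artifact. Check retention against your mixture.
- Tabulate compounds by isolate, with formula, retention time, diagnostic fragments and confidence level. Library matches remain putative.

Shortlist abundant unknowns after checking SIRIUS and NPAtlas, then regrow those isolates for purification.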